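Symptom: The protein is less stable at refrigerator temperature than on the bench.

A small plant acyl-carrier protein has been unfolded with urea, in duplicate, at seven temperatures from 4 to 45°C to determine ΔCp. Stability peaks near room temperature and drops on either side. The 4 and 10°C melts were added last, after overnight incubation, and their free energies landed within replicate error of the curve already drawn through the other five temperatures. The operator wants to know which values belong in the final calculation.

Action: Use every temperature. A positive ΔCp makes stability decline on cooling, so this behavior is expected.

Cold values need excluding when they depart systematically from the curve predicted by warmer ones. For example, apparent ΔG in wild-type E. coli RNase H flattens below 15°C, and fitting that stretch understates ΔCp. Here the two coldest temperatures already agree with the prediction, and keeping them tightens the estimate considerably.

1. Fit the full set to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using absolute temperature. Ts marks the stability peak, and ΔHs is the corresponding unfolding enthalpy.

2. Include a thermal midpoint at ΔG = 0 only when heating is reversible, for instance when cooling restores at least 80% of the CD signal.

3. Obtain the uncertainty by repeatedly resampling replicates within each temperature and refitting.

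4. Confirm that the residuals show no pattern.

5. Report ΔCp for 4 to 45°C, giving the earlier five-temperature estimate alongside it to show sensitivity to the range.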